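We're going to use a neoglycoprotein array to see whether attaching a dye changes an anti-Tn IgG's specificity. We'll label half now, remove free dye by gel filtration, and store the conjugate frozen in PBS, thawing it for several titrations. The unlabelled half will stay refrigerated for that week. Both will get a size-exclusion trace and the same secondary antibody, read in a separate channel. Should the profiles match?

Leftover dye would be most people's concern, but you are removing it and reading a different channel.

What stands out is that the treatment under test travels with a second one, a harsher storage history. A protein can emerge from such handling with new affinities, probably because part of it has unfolded or aggregated.

Here only the conjugate is frozen, so it may show additional spots even if the dye is harmless. You would then abandon a sound labelling method. Normal size-exclusion traces wouldn't warn you, as IgG frozen without protection can gain specific-looking glycan signals while its trace barely moves.

Compare both halves unfrozen first. For storage, add one volume of 1 M trehalose to four volumes of each, giving 0.2 M, and freeze them identically in single-use tubes. Albumin at 1% also protects, but would interfere with your absorbance readings and chromatography. At each titration, check the artifact-prone dinitrophenylated BSA and Kdo trisaccharide spots against the unfrozen profiles.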